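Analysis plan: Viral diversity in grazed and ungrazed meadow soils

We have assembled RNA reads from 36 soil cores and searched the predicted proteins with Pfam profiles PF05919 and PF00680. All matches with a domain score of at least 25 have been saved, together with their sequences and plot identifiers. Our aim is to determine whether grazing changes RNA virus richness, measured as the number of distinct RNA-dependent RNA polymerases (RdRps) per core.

Matches will be reclassified before counting. The alignments underlying these profiles have included reverse transcriptase (RT) relatives, so even high-scoring matches could reflect microbial retroelements. We will build a tree from each alignment, assign RdRp and RT groups using functionally established members, and, where both occur, train separate profiles. For every match we will calculate D = RdRp bit score − RT bit score. Only proteins with clearly positive D will advance to validation, and near ties will remain unresolved. If an alignment proves clean, its matches will still be compared against RTs.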